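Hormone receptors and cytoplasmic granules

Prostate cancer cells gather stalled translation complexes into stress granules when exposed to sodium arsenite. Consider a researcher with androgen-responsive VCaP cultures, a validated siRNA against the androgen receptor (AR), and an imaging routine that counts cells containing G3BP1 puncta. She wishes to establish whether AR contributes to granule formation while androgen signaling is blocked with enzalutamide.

Test the receptor under enzalutamide plus an arsenite dose too weak to act alone, starting near 20 µM, and fix the cells early. The antagonist lowers the threshold for assembly, and it is under this mild combined stress that AR's support becomes visible. Above about 100 µM the effect is lost, probably because strong stress makes a helper unnecessary. The conventional 250–500 µM can therefore make knockdown and control look identical.

1. Prepare control-siRNA and AR-siRNA cultures, and give each 10 µM enzalutamide or vehicle for 24 hours.
2. Calibrate in the control-siRNA cultures, using 0, 10, 20, 50 and 100 µM arsenite for 60 minutes.
3. Select the lowest concentration that produces distinct granules with enzalutamide and only background with vehicle. Enzalutamide alone should also give background. A half-maximal dose for vehicle-treated cells would be too high, because it ignores sensitization.
4. Apply the selected dose to all groups, and fix separate wells after 30, 60 and 75 minutes. Move these times if the controls assemble unusually quickly or slowly.
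5. Compare the granule-positive fractions of knockdown and control cells that received both agents.
6. Confirm with high-dose arsenite that both populations can make granules, and verify that knockdown has not altered G3BP1, YTHDF3, YB-1 or CAPRIN1 levels.

A deficit at 30 and 60 minutes that closes near 75 minutes means that assembly is delayed. The receptor assists the process without being essential, which is why a single late sample would miss its role.

Because siRNA removes transcript and protein together, also test an AR protein degrader and confirm that the mRNA remains. Normal assembly after protein removal would point to the transcript. The dose and time window has not been broadly established across lines, so calibrate it locally and reproduce the delay with an independent siRNA.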